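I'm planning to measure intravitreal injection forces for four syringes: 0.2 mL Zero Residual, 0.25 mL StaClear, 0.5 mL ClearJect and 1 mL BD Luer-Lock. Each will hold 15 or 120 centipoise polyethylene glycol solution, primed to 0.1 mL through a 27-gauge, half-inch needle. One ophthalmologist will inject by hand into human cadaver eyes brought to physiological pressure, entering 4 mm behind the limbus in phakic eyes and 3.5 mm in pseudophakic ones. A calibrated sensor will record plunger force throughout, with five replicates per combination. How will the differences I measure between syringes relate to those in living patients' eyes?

Plunger force is seal friction plus plunger area multiplied by the pressure needed to overcome the needle and the eye. For a bore of about 0.2 mm and delivery of 0.1 mL over five seconds, the needle requires roughly 80 kPa at 15 centipoise and 600 kPa at 120. In the 1 mL syringe, that means roughly 1.5 and 11 N before friction, with proportionally less in narrower barrels.

The first concern is that cadaver eyes lack circulation and have altered vitreous and scleral compliance. However, physiological pressure is only about 2 kPa, and even an injection spike is of the order of 10 kPa, worth about 0.2 N in that syringe. The difference between dead and living eyes would be a fraction of this. Tissue would have to contribute tens of kilopascals to alter the comparison. Entry site and lens status scarcely affect the flow path, and scleral penetration loads mainly the hand holding the barrel.

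The polyethylene glycol could also do more than set viscosity, by wetting the seal or disturbing its lubricant. Aqueous solutions should neither dissolve silicone oil nor appreciably swell these plastics and seals during brief contact, and priming breaks the initial stiction. Any osmotic effect on vitreous is too slow to matter. Its viscosity does change by a few percent per degree, but the fluid stays near syringe temperature during its brief passage through the needle, even in a warm eye.

Finally, the operator and sensor can affect speed. Viscous force scales with flow, so easing off on a stiff syringe narrows the force gap and lengthens the injection. That also happens clinically, and recording duration will reveal it.

The differences between syringes should therefore carry over well to living eyes, in both ranking and approximate size, at comparable speed, viscosity and needle bore. Wider plungers will generally need more force, especially at 120 centipoise, while seal friction may reorder similar barrels at 15.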